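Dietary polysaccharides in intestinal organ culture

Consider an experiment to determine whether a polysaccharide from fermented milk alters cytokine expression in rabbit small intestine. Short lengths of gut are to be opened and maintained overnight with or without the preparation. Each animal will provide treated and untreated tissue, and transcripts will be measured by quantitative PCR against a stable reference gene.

The harvest should include the material in the medium. Mouse ileal explants can shed villi, and after overnight exposure to poly-γ-glutamic acid, these carry a rise in IFN-β mRNA that is not evident in the tissue left behind. Extracting only that tissue gives a false negative. Rabbit explants may behave similarly.

Pair treated and untreated pieces within each animal, matching for Peyer's patches. At harvest, wash each piece and well gently with cold PBS, and add the washes to the medium. Centrifugation at 500 × g for 5 minutes at 4 °C may suffice to collect the villi. Inspect the sediment microscopically, lyse it without delay, and homogenize the piece separately. Compare the yield and integrity of sediment RNA between groups.

For each fraction and tissue type, ΔCq is the target Cq minus the reference Cq, and relative expression is 2^−(treated ΔCq − untreated ΔCq). Make this comparison at about 4 hours as well as overnight. Retain both fractions at any time point until the tissue alone has been shown to report the response equally well.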